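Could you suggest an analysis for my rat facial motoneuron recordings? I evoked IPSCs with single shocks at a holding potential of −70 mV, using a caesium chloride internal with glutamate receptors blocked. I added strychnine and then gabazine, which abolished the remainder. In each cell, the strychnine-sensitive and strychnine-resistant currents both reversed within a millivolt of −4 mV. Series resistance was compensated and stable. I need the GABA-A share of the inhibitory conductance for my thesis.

You can use the ordinary current fraction at −70 mV.

That calculation misleads when the components have different driving forces. In some dialysed cells they reverse 10–15 mV apart and up to around 30 mV below calculated ECl, so a routine holding potential can conceal one. Each cell then needs two current-voltage curves and a comparison of slopes. Experience differs across labs, which makes checking the reversals worthwhile, but you already have that answer. Both of your components are about 66 mV from reversal, so driving force cancels.

Average the baseline-subtracted sweeps in control and after strychnine has reached a steady effect. Measure mean current over one fixed window in both, for example 4–20 ms after the shock. For each motoneuron, calculate

GABA-A share = I_strychnine / I_control.

The glycine share is one minus that value. Complete block by gabazine supports assigning the remainder to GABA-A receptors.

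Plot the individual cells and summarize them by animal. In your methods, give the stimulus, window, holding potential and matching reversals. You need no further recordings for this question.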